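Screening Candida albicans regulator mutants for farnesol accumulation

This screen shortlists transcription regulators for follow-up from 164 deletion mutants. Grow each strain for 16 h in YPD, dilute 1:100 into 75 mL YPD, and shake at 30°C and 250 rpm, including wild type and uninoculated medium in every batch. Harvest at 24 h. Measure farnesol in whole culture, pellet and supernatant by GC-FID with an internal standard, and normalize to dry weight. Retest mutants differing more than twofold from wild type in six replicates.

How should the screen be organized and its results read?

I'll follow the farnesol from its source. It is made from farnesyl pyrophosphate, then stays in membranes or enters the medium. Measuring whole culture and both fractions covers either destination, so altered export won't pass for altered accumulation.

From the medium, some could evaporate or stick to surfaces, and more could be lost during extraction. The internal standard corrects most extraction losses, and flask losses should be similar with matched glassware and closures. They would need to differ greatly between strains to create a twofold hit, which seems unlikely.

Cells can also metabolize farnesol, so I wonder whether one harvest confuses timing with amount. A 1:100 inoculum needs about seven doublings, roughly 10 to 12 hours, to regain its starting density. By 24 hours, most strains will have been past rapid growth for many hours, and dry weight corrects for differences in yield. A modest delay is unlikely to produce a twofold change. Severely slow or filamentous strains could, but their biomass and appearance will flag them, and a regulator that shifts accumulation that much still merits a shortlist.

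I would run the screen as written, in randomized batches, comparing each mutant's whole-culture farnesol per dry weight with its own batch's wild type after checking the medium blank. Pellet plus supernatant should approximately equal whole culture, and their ratio reports partitioning. Mutants that remain more than twofold different in the six replicates are valid candidates for altered accumulation at 24 hours. I would note growth and morphology beside each, and leave time courses and complementation for the follow-up.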